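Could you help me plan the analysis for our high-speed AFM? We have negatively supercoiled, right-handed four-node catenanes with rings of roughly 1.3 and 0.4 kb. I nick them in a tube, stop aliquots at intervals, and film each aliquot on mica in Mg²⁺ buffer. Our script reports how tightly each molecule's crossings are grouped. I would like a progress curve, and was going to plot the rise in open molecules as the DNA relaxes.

Plan for open molecules to become rarer. On this surface, supercoiled DNA loses most of its plectonemic crossings. Right-handed linking favors a positive loop that gathers the crossings together, and nicking removes the negative supercoiling that opposes it.

First film nicked and supercoiled unlinked plasmids to confirm that few plectonemes survive in your buffer. Then plot the clustered fraction against time, counting each catenane once and including untraceable ones. Anchor the curve with untreated and fully nicked catenanes verified on a gel. Those endpoints matter, because evidence for this reversal covers only one geometry.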